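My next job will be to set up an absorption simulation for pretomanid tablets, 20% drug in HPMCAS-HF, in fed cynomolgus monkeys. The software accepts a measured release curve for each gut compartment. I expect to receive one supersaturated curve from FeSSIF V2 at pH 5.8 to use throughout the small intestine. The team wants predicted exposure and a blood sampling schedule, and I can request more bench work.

Copying that curve into every compartment would assume supersaturation everywhere. Fed monkeys are reported to run from pH 5 to 6, and at 5.0–5.5 these tablets deliver only about crystalline solubility while drug crystallizes in the undissolved matrix. My inputs have to cover that range.

I'll ask for dispersion and crystalline curves at pH 5.0, 5.5, 5.8 and 6.0. Each vessel should contain 30 mg of drug in 150 mL of FeSSIF V2, at 37 °C with paddles at 75 rpm. I'll scale the concentrations by the solubility of excess crystals, stirred for 48 hours at that temperature and then ultracentrifuged.

With food, I should expect around 30% less exposure than fasted, a peak many hours later and considerable scatter between animals. Food raises exposure from the crystals by about half, so I can't borrow their food effect. I won't force a fit through pH alone, since its role is undemonstrated and retention in the stomach might be responsible instead.

I'll propose fed and fasted arms with matched dosage forms to check the simulation, with sampling that includes 8 to 24 hours.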